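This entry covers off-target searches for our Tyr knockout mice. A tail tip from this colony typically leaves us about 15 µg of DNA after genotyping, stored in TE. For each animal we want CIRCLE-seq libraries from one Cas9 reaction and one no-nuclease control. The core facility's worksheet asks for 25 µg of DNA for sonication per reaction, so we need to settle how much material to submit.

The fraction of DNA that ends up as circles can depend heavily on the fragmentation method. The worksheet assumes 1%, whereas enzymatic fragmentation may give several percent. Try it before requesting more tissue.

1. Exchange the DNA into EDTA-free buffer, allowing 3.5–4 µg per reaction. The EDTA in TE inhibits fragmentation enzymes.
2. Run a short digestion time course on spare DNA extracted the same way, to find the time that gives a 300 bp average.
3. Fragment the sample enzymatically, for example with KAPA HyperPlus. This choice matters most. Sonicated DNA can be the right size and still yield poorly, possibly because its ends are damaged.
4. End-repair, A-tail and ligate the uracil-containing stem-loop adapter. Add lambda exonuclease and exonuclease I to remove molecules lacking an adapter at either end.
5. Treat with USER enzyme and polynucleotide kinase to expose ligatable ends. Circularize at 5 ng/µL to favor self-ligation, then clear linear DNA with Plasmid-Safe DNase.
6. Calculate recovery as circle mass divided by input mass. Pilot this, because the gain is thinly documented and detection sensitivity has not been compared between fragmentation methods.
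7. Calculate required input as 250 ng × reactions ÷ recovery, counting controls. If recovery were 5%, two reactions would need 10 µg. Request tissue only if the answer exceeds your stock.
8. Cleave 250 ng of circles in 100 µL with 90 nM each of Cas9 and guide, omitting the nuclease from the control. Prepare and sequence the libraries to locate the cuts.
9. Check that the Tyr target ranks at or near the top and that the consensus matches the guide and PAM. Inspect odd reads, since enzymatic fragmentation occasionally joins nearby sequences from opposite strands.
10. Confirm candidates by amplicon sequencing alongside wild-type controls, because background near 0.1% can resemble rare editing.

Where DNA is plentiful and sonication already yields enough, there is little reason to switch.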